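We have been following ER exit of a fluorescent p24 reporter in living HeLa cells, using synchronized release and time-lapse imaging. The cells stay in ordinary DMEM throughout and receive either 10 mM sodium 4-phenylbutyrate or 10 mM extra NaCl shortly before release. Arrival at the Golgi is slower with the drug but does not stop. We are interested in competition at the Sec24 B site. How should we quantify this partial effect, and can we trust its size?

A hasty write-up might dismiss the partial effect as buffer interference and call it an underestimate, which your setup gives no reason to do.

That concern applies to permeabilized cells or purified proteins bathed in more than 100 mM acetate. Acetate can bind the carboxylate-recognizing arginines of the B site and may compete with both cargo and drug. Your cells are intact and sit in DMEM, whose main anion is chloride, and your control salt is NaCl. Nothing in the experiment floods Sec24 with acetate, so keep your medium and analyze the movies normally.

For each cell, subtract background and divide Golgi fluorescence by whole-cell fluorescence at every time point. Extract the initial rate of Golgi accumulation, average within each independent experiment, and report the treated-to-control ratio with a confidence interval. Compare cells with similar reporter expression. Partial inhibition is reasonable for a ligand with millimolar affinity, and your estimate stands for this dose in these cells. Before attributing it to the B site, image a cargo that does not use that site to see how much of the slowing is general.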